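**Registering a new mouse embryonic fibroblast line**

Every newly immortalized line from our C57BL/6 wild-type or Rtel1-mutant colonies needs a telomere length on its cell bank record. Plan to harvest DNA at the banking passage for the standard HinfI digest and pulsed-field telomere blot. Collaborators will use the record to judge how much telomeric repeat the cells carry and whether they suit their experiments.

The combination of HinfI and a C57BL/6 background matters here, because mean fragment length in these fibroblasts is roughly 10 kb longer than the sequenced median repeat tract. Uncut subtelomeric DNA is probably responsible.

1. Label the blot result "mean HinfI terminal restriction fragment length." It provides a sound baseline for spotting substantial shortening later.
2. Send 10–20 µg of high-molecular-weight DNA for NanoTelSeq. Long reads measure the repeats directly and reveal very short telomeres that the gel misses.
3. Sort reads by decreasing length, keeping those above the running median telomere length plus 100 nucleotides. This limits the influence of truncated reads.
4. Name the method beside the median, because its absolute accuracy still awaits confirmation with known-length standards.
5. Sequence a human reference before describing any line as human-length. Matching lanes can mask much shorter mouse repeats, although just one mouse–human pairing is known to behave this way.

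Enter the sequenced median as the line's repeat length. Until it is available, leave that field blank and list only the fragment length.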